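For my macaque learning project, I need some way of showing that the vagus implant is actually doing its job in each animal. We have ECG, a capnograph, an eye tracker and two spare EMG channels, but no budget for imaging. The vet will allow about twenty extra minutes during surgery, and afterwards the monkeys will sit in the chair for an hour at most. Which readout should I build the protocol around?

Build it around the evoked laryngeal EMG. It appears at the modest currents used in learning studies, survives anaesthesia and directly shows that vagal fibres fired, whereas heart rate often doesn't change at those doses.

1. During surgery, place a fine-wire pair in the laryngeal muscles on the implanted side, ideally thyroarytenoid, and route it to your connector if approved. Put the second channel in a nearby neck muscle to detect current spread. Avoid neuromuscular blockers and laryngeal lidocaine.
2. Deliver biphasic pulses at 1 to 2 Hz, stepping from 0.1 to about 1.5 mA at your experimental pulse width, and average 20 per level. Look for a response after several milliseconds that saturates and, unlike artefact, doesn't invert with polarity.
3. Spend the remaining minutes on a few 30-second trains at 30 Hz with 30-second rests, ideally under propofol with spontaneous breathing. Look for breathing to slow by over 20%, which shorter trains can miss. If heart rate rises, check the cuff for sympathetic tissue, reseat and retest.
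4. In the chair, repeat a five-minute threshold check weekly. If permanent wires aren't possible, try surface electrodes beside the larynx, or look for falls in expired CO2 during 10-second trains.

EMG doesn't prove that the brain responded, so add pupil dilation as your secondary measure and fallback. Use one session with fixed luminance and about 30 brief trains interleaved with shams. Pupils also dilate to any noticeable sensation, so include a neck skin stimulation control. Have the surgeon separate the sympathetic trunk before cuffing, since in macaques it can adjoin or merge with the vagus, and stimulating it can dilate that side's pupil directly.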